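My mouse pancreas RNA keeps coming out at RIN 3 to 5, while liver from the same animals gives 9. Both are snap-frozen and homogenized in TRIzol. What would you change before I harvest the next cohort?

I'd take the pancreas first and homogenize it fresh, straight into cold TRIzol. It is loaded with RNase, and liver at RIN 9 says your reagents and general technique are fine.

The likeliest problem is delay at dissection, where even a couple of minutes matters. Euthanize one mouse at a time, with the homogenizer beside you, and aim to have a piece of the splenic end lysed within one to two minutes. Avoid squeezing it, and skip careful trimming and weighing.

Next is too much tissue for the TRIzol to inactivate. Use about 20 to 30 mg in 2 to 3 mL, and run a rotor-stator immediately for 20 to 30 seconds, since an intact piece keeps degrading inside. Spin out debris at 12,000 g for 10 minutes at 4 °C, then continue or store the supernatant at -80 °C.

The third suspect is thawing during homogenization. If you must freeze, drop tiny pieces into liquid nitrogen, grind them under nitrogen and disperse the still-frozen powder in TRIzol.

RNase can also carry over into the final RNA. Leave a generous margin above the interphase, repeat the chloroform extraction and finish on a column. To check, hold an aliquot of an existing prep at 37 °C for an hour and compare it with one kept frozen. A clear further drop points to carryover.

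Before the cohort, split the pancreas from two spare mice between immediate homogenization, immediate freezing and freezing after your usual delay. If only the delayed piece is poor, timing is your problem, while two poor frozen pieces implicate thawing. A RIN of 7 or above is a good result.

If even fresh tissue fails, inject RNAlater into the pancreas in situ until it swells, then excise and mince it into more cold RNAlater, as soaking alone penetrates too slowly. Keep your existing samples too, since they may still work for sequencing with rRNA depletion.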